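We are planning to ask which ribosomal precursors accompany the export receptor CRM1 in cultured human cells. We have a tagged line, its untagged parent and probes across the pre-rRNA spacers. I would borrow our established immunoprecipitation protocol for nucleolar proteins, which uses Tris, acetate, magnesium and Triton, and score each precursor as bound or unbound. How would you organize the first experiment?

Each band on your blot will come from a complex that survived lysis, incubation and washing, so an unbound score can also mean that a complex fell apart in the tube. With budding yeast Crm1, a buffer like yours can miss even well-known cargoes while serving assembly factors perfectly well. A phosphate formulation recovers the yeast precursors without any addition of Ran.

Human CRM1 may share that sensitivity, though good recovery of known cargoes under your current conditions would talk me out of the concern. Use human pre-40S and pre-60S export cargoes as your positive controls.

Prepare 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Take half of each line's extract through binding and washes in this, and half through your protocol, adding RNase inhibitor to both. Compare enrichment over the parental line at similar CRM1 yields, and treat receptor without control cargoes as unscorable. Stay with your established protocol unless phosphate recovers those controls better.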